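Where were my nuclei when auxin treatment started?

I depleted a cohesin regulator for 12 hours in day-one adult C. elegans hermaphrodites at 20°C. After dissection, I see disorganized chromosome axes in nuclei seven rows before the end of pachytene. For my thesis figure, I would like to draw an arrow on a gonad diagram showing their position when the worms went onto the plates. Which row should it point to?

Germline nuclei lose speed through prophase, moving about 1.2 rows hourly early on, 0.79 between 20 and 12 rows from pachytene's end, and 0.57 afterward. Work backward using each region's speed. Returning from row 7 to row 12 takes 5/0.57, or 8.8 hours. The remaining 3.2 hours cover 3.2 × 0.79, about 2.5 rows. Point to rows 14–15, whereas one row per hour would misleadingly give 19. These speeds are small-sample estimates, and your depletion could change them, so check by following a photoconverted Dendra2-H2B band there during treatment.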